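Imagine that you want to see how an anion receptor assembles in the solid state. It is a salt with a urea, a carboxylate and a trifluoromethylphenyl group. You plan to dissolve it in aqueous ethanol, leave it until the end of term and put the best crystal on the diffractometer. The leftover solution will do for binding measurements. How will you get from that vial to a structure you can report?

Begin by asking what is in the vial. You have been taught that aryl CF₃ is inert, and that ugly density around it means rotation. Yet there is a salt of just this kind whose CF₃ becomes a carboxylic acid over those weeks, probably by hydrolysis. Its relatives could be vulnerable too. Give the refinement program enough restraints and it will obligingly put fluorines where the oxygens are.

So take three samples to the mass spectrometer: your starting solid, your mother liquor and a washed crystal. Use negative electrospray at high resolution. You are hunting for a new ion 23.998 Da lighter than the parent.

Which sample decides the model? The crystal does, because the liquid can hold something different. If it contains the lighter compound, delete the terminal atoms and try a flat carboxyl group, whose two peaks lie about 123° apart. Then count your protons and charges again. If it retains CF₃, model any disorder normally.

As for those binding measurements, test the leftover solution's purity, and make a fresh one if the new ion is there.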